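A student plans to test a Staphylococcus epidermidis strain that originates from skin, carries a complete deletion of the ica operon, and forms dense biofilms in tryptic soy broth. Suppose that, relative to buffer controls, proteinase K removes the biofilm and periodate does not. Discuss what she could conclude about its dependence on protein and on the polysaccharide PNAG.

A good answer first asks whether an unsuccessful treatment could conceal a working support, since polymers can stay strong after chemical attack. Periodate can leave PNAG-dependent biofilms attached, probably because their chains remain whole, and a mixed matrix then passes for a protein one. Findings vary among laboratories, so strains able to make PNAG should be checked with the PNAG-cleaving enzyme dispersin B.

Such concealment requires PNAG to be present. The ica operon encodes the machinery for making it, and this strain has lost that operon, leaving no PNAG for periodate to miss. The ordinary reading stands without further tests: the biofilm is protein-dependent and PNAG-independent.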